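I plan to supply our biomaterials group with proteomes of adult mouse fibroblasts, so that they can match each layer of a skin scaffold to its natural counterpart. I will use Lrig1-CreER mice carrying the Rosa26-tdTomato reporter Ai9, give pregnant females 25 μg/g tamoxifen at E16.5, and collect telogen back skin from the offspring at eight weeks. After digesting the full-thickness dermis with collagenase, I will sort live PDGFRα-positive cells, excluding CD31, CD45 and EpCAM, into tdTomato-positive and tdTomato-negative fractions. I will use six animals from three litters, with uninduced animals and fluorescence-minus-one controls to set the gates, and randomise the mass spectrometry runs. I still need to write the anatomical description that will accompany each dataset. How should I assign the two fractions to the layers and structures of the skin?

The tdTomato label will record which cells expressed Lrig1 around E16.5, together with their descendants. At that stage dermal Lrig1 favours the upper fibroblasts, so my first instinct is to call the positive fraction papillary and the negative fraction reticular and hypodermal. But I am collecting nearly nine weeks later, and the scaffold group will read those names as adult positions.

In between, the dermis expands enormously, fibroblasts become separated by matrix, and follicles grow down and regress as the fat layer swells and shrinks. Cells that began near the epidermis need not remain in a tidy band. I expect some upper bias to survive, but labelled cells may well be scattered deeper. The upper lineage also contributes to the dermal sheath, dermal papilla and arrector pili. My PDGFRα gate should deplete the muscle, but it will retain follicle-associated fibroblasts wherever digestion releases them.

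The negative fraction is even less specific. One low tamoxifen dose is unlikely to recombine every eligible cell, so unlabelled upper fibroblasts will be sorted alongside reticular and hypodermal ones. They could even outnumber the labelled cells within the papillary layer.

Lrig1-positive keratinocytes are not a serious worry, because I select for PDGFRα and exclude EpCAM. Uninduced animals will show how much Ai9 recombines without tamoxifen, and the three litters and randomised runs address litter effects and instrument drift. None of that recovers position once I have digested the full thickness. I am confident the fractions will not be pure layers, though unsure how much enrichment remains.

I will therefore name them by lineage and assign neither to a scaffold layer. The positive dataset will read, “Adult fibroblasts descended from cells labelled by Lrig1-CreER at E16.5, expected to include papillary and follicle-associated cells, with a possible contribution from deeper dermis.” The negative will read, “Unlabelled fibroblasts from all dermal depths, including any retained hypodermis.” I will section a strip of each animal’s skin before digestion and attach counts of labelled and unlabelled PDGFRα-positive cells by depth and structure.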